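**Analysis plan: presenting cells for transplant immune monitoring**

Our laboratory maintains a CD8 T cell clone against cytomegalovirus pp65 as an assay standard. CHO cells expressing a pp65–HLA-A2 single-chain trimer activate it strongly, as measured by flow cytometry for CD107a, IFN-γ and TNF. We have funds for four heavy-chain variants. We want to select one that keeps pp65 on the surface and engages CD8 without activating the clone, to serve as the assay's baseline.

Activation data arise from ligand quality and ligand density together, amplified by a very sensitive cell. A weakened ligand can thus give a substantial response when abundant and appear silent when scarce. We will judge activation and expression together.

**Candidates.** The lead variant will be V152E, numbered from the mature heavy chain, because it can abolish recognition where other helix substitutions fail. Three other helix variants will accompany it. We will not rely on K66A's reputation, since hotspots transfer poorly between specificities and K66A can reduce surface expression even when the peptide is tethered. D227K/T228A is excluded because it removes CD8 binding, and its activity returns when neighbouring HLA-A2 supplies that binding.

**Screen.** Each variant will be transiently expressed in the pp65 trimer and cocultured with the clone for about three hours. Every run will include wild-type and untransfected cells.

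**Acceptance.** For each marker, we will subtract the percentage of positive T cells with untransfected targets from the percentage with the variant. All three differences must be within the replicate variation of the background. A large reduction that stays above background counts as failure.

**Density.** Passing variants will be retested as stable clones with high HLA-A2 levels matched to wild type. Any TCR-like antibody staining will include an irrelevant-peptide trimer to detect cross-reactivity at high density.

**CD8 function.** We will place the chosen mutation in a nonstimulatory trimer and coexpress it with a small amount of wild-type pp65 trimer. It must raise the response above that to the same amount of agonist alone.

**Interpretation.** Evidence for V152E is limited to two specificities in CHO cells, so it must pass every check here. We will report loss of activation without claiming loss of binding, and note that residue 152 may affect peptide conformation. Baseline cells will carry no wild-type agonist, whose effect the mutant could enhance.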